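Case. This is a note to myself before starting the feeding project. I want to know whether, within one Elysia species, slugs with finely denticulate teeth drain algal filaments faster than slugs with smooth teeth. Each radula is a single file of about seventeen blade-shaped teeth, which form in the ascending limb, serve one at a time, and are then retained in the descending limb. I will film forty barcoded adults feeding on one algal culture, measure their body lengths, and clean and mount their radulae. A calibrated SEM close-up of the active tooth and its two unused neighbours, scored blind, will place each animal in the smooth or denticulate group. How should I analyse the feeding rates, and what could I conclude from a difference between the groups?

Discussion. Faster draining by denticulate slugs would suggest that denticles help, but several other histories could produce that association. Heavy use might polish a tooth smooth, making feeding the cause of the morphology. The two unused neighbours would expose this, so wear can be set aside. Barcoding addresses cryptic species, the single culture standardizes the test food, and measured length allows adjustment for size, provided the groups overlap.

What remains is the assumption that smooth and denticulate are two kinds of animal. Three adjacent teeth were made in close succession, so their agreement describes only one short period. Tooth form could change with development or food, and diet is known to alter it in some sacoglossans. A slug that recently lived on an alga like the test culture might then have both denticulate teeth and practice at handling those filaments. It would feed faster even if denticles did nothing, and the planned close-up could not reveal this.

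The radula itself offers a test, because the descending limb retains earlier teeth in order and the ascending limb holds future ones. Each mount should therefore be scored blind along its whole length at the same resolution. Older denticulate teeth followed by younger smooth ones would show a switch that wear cannot explain, as would any transition among unused teeth. Smoothness confined to old teeth would remain ambiguous. Uniform rows would support a stable trait over the period recorded, although they could also reflect a constant diet.

For analysis, each slug contributes one mean log draining rate, preferably as volume emptied per second of feeding. Regress this on tooth class and log body length, and report the rate ratio with its confidence interval. Forty evenly divided animals will reliably reveal only a large difference, around 0.9 standard deviations.

Switching is plausible but far from certain, so proceed with whole-row scoring. Uniform rows would justify saying that persistent tooth form predicts feeding rate, while mixed rows would link it only to current tooth state. Neither would establish that denticles cause faster feeding.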